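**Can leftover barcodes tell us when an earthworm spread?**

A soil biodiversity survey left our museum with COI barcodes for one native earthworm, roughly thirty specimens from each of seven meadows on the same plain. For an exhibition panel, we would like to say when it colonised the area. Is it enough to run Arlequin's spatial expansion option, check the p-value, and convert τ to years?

**Best answer:** Your panel could end up presenting a later spread as the first arrival. When pairwise differences have two humps beyond zero, τ may describe just the taller one despite an acceptable p-value.

View each meadow's histogram against its fitted curve, then combine the meadows, since any one can lose a hump by chance. Should two humps keep appearing, test simulated histories of one and two expansions against them before converting anything. Give each supported hump its own tentative age, bearing in mind that it could instead mark an old split between lineages.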